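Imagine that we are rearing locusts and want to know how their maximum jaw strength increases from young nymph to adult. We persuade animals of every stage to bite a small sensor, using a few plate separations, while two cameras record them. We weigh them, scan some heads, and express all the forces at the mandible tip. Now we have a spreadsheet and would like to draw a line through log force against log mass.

Before we draw it, ask who was biting at a disadvantage. You will probably say the nymphs, because they had to open widest. But wide compared with what? A jaw's best angle depends on its muscle fibres and levers, and those can change during growth. A gaping nymph could be right at its optimum while an adult is too nearly closed. Correct both with one curve and you may push the exponent further from the truth.

So we let each stage tell us its own optimum. From the scans, we model force at each angle as muscle stress at that fibre length, times physiological cross-section, times the cosine of pennation, times the lever ratio. For each stage, we use nonlinear least squares to fit the angle at which the fibres reach optimal length. We plot those angles against mass, and merge them only if they agree.

Next we divide every bite by f, the fraction of peak that its own curve predicts. The new exponent is the old one minus the slope of log f on log mass. Support for shifting optima comes from a single ant species, so check a few small and large locusts directly across many gapes.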